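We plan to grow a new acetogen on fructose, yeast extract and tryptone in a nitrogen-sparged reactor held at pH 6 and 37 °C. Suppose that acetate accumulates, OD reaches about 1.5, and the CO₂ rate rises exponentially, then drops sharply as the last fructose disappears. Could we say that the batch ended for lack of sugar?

Most people would ask about acidification, but your reactor holds the pH steady. You are also leaving trace nutrients to undefined ingredients, and these can run out unnoticed, capping growth while fuel is still being used. *Clostridium ljungdahlii* runs short of iron in such broth yet eventually finishes its fructose, so an empty sugar reading alone proves little.

That kind of limitation needs an interval in which the nutrient is spent and sugar remains, which appears as a long flat or sagging rate. Your supposed trace has no such interval. Exponential acceleration right up to a sharp fall at sugar depletion is the signature of carbon exhaustion. With that result, report the batch as fructose-limited and keep the medium as it is.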